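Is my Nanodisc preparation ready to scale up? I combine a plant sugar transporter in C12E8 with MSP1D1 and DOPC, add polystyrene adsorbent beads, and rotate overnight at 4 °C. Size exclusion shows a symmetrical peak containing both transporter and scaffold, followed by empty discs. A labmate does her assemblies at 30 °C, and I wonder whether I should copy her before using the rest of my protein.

A hasty switch to 30 °C would expose your transporter to heat without an established benefit. Cold assembly is a problem when methyl-β-cyclodextrin captures detergent rapidly, apparently outpacing lipid exchange even in fluid DOPC. You use beads, which remove detergent gradually, so that finding gives you no reason to change. Scale up at 4 °C overnight, keeping the same concentrations and the same ratio of beads to detergent. Remove the beads, clarify the sample, run your cold column, and pool the fractions where transporter and scaffold coelute.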